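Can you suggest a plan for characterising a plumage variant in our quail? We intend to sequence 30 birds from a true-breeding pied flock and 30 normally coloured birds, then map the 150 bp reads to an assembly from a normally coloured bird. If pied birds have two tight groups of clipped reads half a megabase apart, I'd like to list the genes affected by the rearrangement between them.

Your assembly comes from a bird without the trait, so it could lack sequence that pied birds carry. In cattle, at KIT, such a segment can yield genotype-linked clipping at its real position and also at an intact site far away. Whether quail data behave this way is unsettled, so leave both groups as open candidates. Their association with plumage cannot establish that either is a breakpoint.

Obtain long reads across both positions from a homozygous pied bird and a normally coloured one. An intact position will match the existing assembly continuously from flank to flank in the pied bird. A true junction will lead into inserted or relocated sequence.

If you recover a segment the assembly lacks, correct it using the short reads, add it at its proper location and adjust the joins until they no longer clip. Remap all 60 birds and check whether both groups clear.

Send those two birds' DNA for long-read sequencing first, and build the gene list from the structure it shows.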